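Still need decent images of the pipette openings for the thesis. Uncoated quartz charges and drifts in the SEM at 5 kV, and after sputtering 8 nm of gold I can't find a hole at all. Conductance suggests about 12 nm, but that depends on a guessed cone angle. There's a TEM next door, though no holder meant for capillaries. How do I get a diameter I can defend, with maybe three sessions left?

I'd use the TEM, imaging the tips side on. You don't need a capillary holder, because the last millimetre or two fits on an ordinary grid, and the profile gives both the inner diameter and the cone angle. Your 8 nm of gold could easily have closed a 12 nm opening.

1. Before booking, pull about ten pairs. Measure conductance on one of each in 1 M KCl, where surface conduction matters least, and keep its twin dry and unfilled for imaging.
2. Under a stereomicroscope, lay each tip on a copper slot grid with its end over the opening. Glue the shank with a little conductive epoxy, let it cure fully, then cut behind the glue. Keep everything within the 3 mm grid, and have the TEM manager approve a trial mount.
3. Use the first session to establish conditions, starting around 100 to 200 kV with a spread beam. Focus on the shank and capture the tip quickly, since the beam can shrink or seal quartz openings. Take a second frame to show that nothing changed. If it charges, add about 2 nm of carbon.
4. In the second session, image five to ten tips. Measure the lumen at the end and the inner half angle over the first few hundred nanometres, plus a wider view of the taper.
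5. Report the mean, standard deviation and number of tips, alongside the twins' conductance diameters recalculated with the measured angle. Agreement between the two is your defence.

Keep the third session in reserve. If TEM mounting fails, use a field emission SEM at 1 to 2 kV with an in-lens detector and a short working distance. Point the tip at the beam, ground it with silver paint close to the end, and use only 1 to 2 nm of iridium or platinum if needed. Report that as a coated diameter, which will probably underestimate the original opening.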